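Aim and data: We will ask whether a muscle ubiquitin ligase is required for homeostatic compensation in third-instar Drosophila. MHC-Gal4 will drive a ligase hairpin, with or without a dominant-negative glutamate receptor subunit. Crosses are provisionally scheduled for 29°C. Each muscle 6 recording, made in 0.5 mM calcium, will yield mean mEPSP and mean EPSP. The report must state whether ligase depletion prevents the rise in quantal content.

Temperature. We will move the crosses to 25°C if expression and knockdown suffice. Compensation for this receptor is complete at 25°C, partial at 29°C and lost at 30°C. At the scheduled temperature, about a third of the EPSP would be lost with the ligase intact.

Groups. We will rear wild type, transgene-only larvae and four heterozygous driver groups together. The driver groups will carry a neutral hairpin, the ligase hairpin, the receptor with the neutral hairpin, or the receptor with the ligase hairpin.

Baseline. Driver-only larvae have mEPSPs about a quarter smaller and quantal content about a third higher than wild type at 25°C, with nearly normal EPSPs. The quantal content excess is about half at 30°C. A wild-type baseline would attribute this offset to our constructs.

The analysis will proceed in order:

1. We will calculate quantal content for each junction as mean EPSP divided by mean mEPSP.
2. We will check transgene-only larvae against wild type, and measure the offset between wild type and the neutral-hairpin driver control.
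3. We will confirm that the receptor with the neutral hairpin lowers mEPSPs below the driver's while preserving the EPSP.
4. We will test both knockdown groups against the driver on all three measures. Smaller mEPSPs with an unchanged EPSP will indicate full compensation. Matching mEPSPs with lower quantal content will leave both lost compensation and reduced baseline release open.
5. We will not require quantal content to differ from wild type, since a failing junction can match it with an EPSP under half normal.
6. If warm rearing proves necessary, we will retest failures at 25°C and verify knockdown, because cooling weakens Gal4. Persistence will argue against heat. Recovery could reflect less heat or less expression.

Decision. We will declare the ligase required only if the defect holds against the driver and the receptor impairment alone is compensated at the same temperature.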